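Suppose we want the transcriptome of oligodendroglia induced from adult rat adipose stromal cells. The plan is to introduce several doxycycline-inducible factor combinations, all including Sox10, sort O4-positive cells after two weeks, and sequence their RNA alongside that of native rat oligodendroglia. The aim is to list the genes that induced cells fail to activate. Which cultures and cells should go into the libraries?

Choose cultures for sequencing by counting small, branched cells positive for myelin-associated glycoprotein (MAG) in sister wells, against vector-only and Sox10-only controls, after at least three to four weeks.

The reason lies in what the sorter collects. In these adipose cells, Sox10 by itself produces proliferating, O4-positive cells that stay flat and seldom express MAG. An O4 gate therefore admits incompletely converted cells along with any converted ones.

If converted cells supply a fraction f of the sorted RNA, a gene's measured abundance is f × C + (1 − f) × U, where C and U are its abundances in converted and incompletely converted cells. For a gene with U near zero, this becomes f × C. A small f thus makes a properly activated gene look deficient, and O4 cannot tell you f.

Sox10 with Olig2 and Zfp536 gives many branched, MAG-positive cells, with colonies prominent by six weeks. Harvest then, still on doxycycline, from cultures whose sister wells clearly exceed both controls. Because these may remain mixtures, use single-cell sequencing and include Sox10-only cells as a reference.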